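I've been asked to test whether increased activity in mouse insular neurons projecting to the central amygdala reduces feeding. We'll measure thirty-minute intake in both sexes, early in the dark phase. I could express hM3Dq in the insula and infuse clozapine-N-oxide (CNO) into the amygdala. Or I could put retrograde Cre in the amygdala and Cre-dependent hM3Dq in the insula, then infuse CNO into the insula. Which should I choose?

The receptor is the same in both designs, but the compartment receiving the drug differs. Labels like "excitatory" describe a molecule together with its local partners, and may fail where those partners change.

Insular infusion reaches cell bodies, where the label is well founded. Amygdala infusion reaches terminals, where it is a guess. If it damped their output and intake stayed level, I could wrongly dismiss these neurons.

Terminal hM3Dq is capable of suppressing transmission: rat ventromedial prefrontal inputs to basolateral amygdala can weaken by around a third in slices. With no known mechanism and mixed results across labs, I can only suspect it in the insular pathway.

I'll take the retrograde design, confirm that CNO increases firing, and acknowledge that collaterals may contribute. If we later need terminal selectivity, I'll first co-express channelrhodopsin for six weeks and record light-evoked currents in slices trimmed of insula. They must rise above a five-minute baseline in 10 μM CNO, with no change in channelrhodopsin-only controls, before I treat amygdala infusion as activation.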